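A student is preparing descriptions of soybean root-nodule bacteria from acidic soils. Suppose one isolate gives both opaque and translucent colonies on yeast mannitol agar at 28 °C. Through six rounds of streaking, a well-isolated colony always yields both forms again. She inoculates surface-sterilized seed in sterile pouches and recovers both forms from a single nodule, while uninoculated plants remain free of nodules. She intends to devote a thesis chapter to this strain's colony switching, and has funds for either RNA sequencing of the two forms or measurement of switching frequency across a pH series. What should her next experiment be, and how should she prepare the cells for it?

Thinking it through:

Six rounds of streaking would normally persuade me that a culture is pure, and real phase variation could give this pattern. Yet both proposed experiments assume that the two forms are one strain, which depends on each colony having started from one cell. Soybean rhizobia can make abundant exopolysaccharide on mannitol, and cells held in that slime may travel together through streak after streak. A clump containing two organisms would produce a well-isolated colony that always yields both forms. Never obtaining a colony that breeds true makes me take that seriously.

Does the plant test settle it? The uninoculated controls argue against stray nodulating bacteria from the seed or pouches, but they cannot reveal a passenger in the inoculum. A single nodule can house two rhizobial strains, or a rhizobium and a nonnodulating companion, so recovering both forms fits either explanation. Local differences in the agar worry me less, since the pattern persists across many plates.

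If this is a mixture, RNA sequencing would compare different organisms, and the pH series would measure their relative acid tolerance or stickiness. Either could look convincingly like switching. I cannot tell which explanation is right, but the risk is too substantial to rest a chapter on.

Her next experiment should therefore be an inexpensive test of clonality. She should wash cells from a young liquid culture, vortex them thoroughly in buffer with a little Tween 80, confirm under the microscope that they are single, and plate at high dilution. She should then follow several colonies of each form through replating and compare their BOX-PCR fingerprints, since 16S alone can miss closely related strains. Stable forms with different fingerprints would indicate a mixture. If the fingerprints match and single cells still give both forms, she can spend the funds on the pH series, dispersing the cells the same way.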